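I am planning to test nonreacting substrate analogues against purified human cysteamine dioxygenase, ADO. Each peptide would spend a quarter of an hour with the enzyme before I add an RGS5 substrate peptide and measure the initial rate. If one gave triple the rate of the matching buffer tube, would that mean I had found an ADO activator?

That reading alone would not show it. With Arabidopsis PCO4, preincubated substrate mimics raise rates severalfold, while simultaneous addition gives little or no increase. For ADO, this is a risk to check.

Add your peptide before substrate and together with it in parallel, dividing each rate by its own buffer control. Also assay freshly diluted ADO with and without peptide. Beating both fresh samples and the held control points to activation. Merely approaching fresh enzyme while the held control falls fits protection against activity loss. Run these comparisons before labelling the peptide.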